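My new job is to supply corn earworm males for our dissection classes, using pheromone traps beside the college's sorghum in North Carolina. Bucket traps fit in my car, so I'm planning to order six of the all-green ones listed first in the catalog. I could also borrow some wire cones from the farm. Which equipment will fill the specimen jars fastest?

I shouldn't treat the catalog's color options as decoration. Darkness doesn't stop males from using vision to locate a trap, and the green, yellow and white bucket takes about three times as many as the all-green one. That changes my order.

I can't assume cones would be better, because in some places even all-green buckets outcatch them. If I borrow cones, though, appearance counts there too. Along sorghum in this state, white cheesecloth lifts their catch by a factor of about 1.4, 1.8 or five. What decides the size is unclear, so I won't promise the instructor five.

I'd cover both cone and collector, as cloth on the collector alone has no clear payoff. Then I'd stand white, yellow and uncovered cones 20 m apart in two blocks, move them along a position on each of six nights, shuffle the lures, and compare shares night by night.

I'm ordering the three-color buckets. Any borrowed cones will keep a wrap only if it repeatedly outdoes the uncovered ones.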